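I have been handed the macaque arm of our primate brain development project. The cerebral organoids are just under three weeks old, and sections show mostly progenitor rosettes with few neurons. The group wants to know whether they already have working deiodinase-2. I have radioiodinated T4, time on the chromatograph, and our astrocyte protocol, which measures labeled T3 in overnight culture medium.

I should assay sonicates, adding unlabeled T3 to shield the labeled product from deiodinase-3. Precursor-rich organoids can contain active enzyme yet release no detectable T3, so the astrocyte protocol could mislead me. Retention inside cells is one unproven explanation.

I will pilot 50–100 µg sonicate protein with tracer, 2 nM T4, 10 nM T3 and 20 mM dithiothreitol for two hours at 37°C. Then I will methanol-extract the whole mixture and quantify labeled T3 chromatographically against tissue-free blanks. I am extrapolating to macaque tissue, so I will check medium from sister cultures alongside.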